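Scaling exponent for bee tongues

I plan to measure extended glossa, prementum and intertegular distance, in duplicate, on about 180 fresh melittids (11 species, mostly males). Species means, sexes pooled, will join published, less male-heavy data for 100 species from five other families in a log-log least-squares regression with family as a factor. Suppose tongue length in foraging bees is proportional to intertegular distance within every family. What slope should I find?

Proportionality means that tongue length equals a constant times intertegular distance, so taking logs gives a line of slope one. Families can have very different constants, but your family factor absorbs those as intercepts and estimates the slope from variation within families.

The male-heavy sample deserves a thought, because males are often smaller and may have somewhat different proportions. If they are simply smaller, they move along the same line. If their tongues are consistently shorter for their size, or your way of extending the glossa differs from the published method, that mainly shifts the melittid intercept. To tilt the slope, the discrepancy would have to change with species size. Even a spurious slope of 0.8 among the melittids would move the common estimate by only roughly 0.02, since they supply about a tenth of the species, assuming a similar spread of sizes.

Least squares also flattens a slope when the predictor is measured with error. Here you have duplicate measurements and about sixteen bees per melittid species. As a rough estimate, errors of 3–5% in species means, against a within-family size spread of about 30%, would lower the slope by only 1–3%. Serious flattening would need errors approaching the differences between species, which is unlikely for bees.

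You should find a slope close to 1, perhaps a few hundredths below it, with a confidence interval that will probably include 1. Use glossa plus prementum as tongue length, matching the published definition. Expect family differences to appear in the intercepts, and interpret the melittid intercept with some care, since it also carries any effect of sex ratio or measuring technique.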